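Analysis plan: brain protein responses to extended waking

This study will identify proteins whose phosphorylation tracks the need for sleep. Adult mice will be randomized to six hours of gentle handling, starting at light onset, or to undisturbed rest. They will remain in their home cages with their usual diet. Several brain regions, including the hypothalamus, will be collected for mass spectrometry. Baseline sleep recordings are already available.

A two-group contrast cannot by itself assign a change to sleep, because handled mice can shed roughly 5% of body weight despite free food. This may not occur everywhere: laboratories disagree, and feeding can stay level or more than double. We will therefore establish the local response before fixing the groups.

**Preliminary measurements.** Each pilot mouse will be weighed at collection time on two baseline days and after treatment. Change will be expressed against its own baseline mean. Intake will be corrected for spillage. We will fit hourly baseline records as intake = a + b × minutes awake, then total predicted minus observed intake during handling to approximate the shortfall.

**If intake increases.** We will match consumption or withhold food from both arms. Weight will still be assessed, as increased eating can coexist with a deficit.

**If weight decreases.** Pair-feeding alone would leave the deficit unmatched. We will instead run three arms: undisturbed with chow, handled with chow, and undisturbed without chow for the same six hours. All will have water and stay in home cages. The restriction will be piloted and adjusted to reproduce the handled arm's weight loss, and sleep will be recorded to detect waking caused by hunger.

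Resources permitting, we will add handled mice given palatable food and sleeping mice on that diet, verifying that the supplement prevents weight loss.

**Collection.** Tissue will be taken at one circadian time without refeeding, since rebound eating would confound recovery samples.

**Primary contrasts.** Handled mice will be tested directly against fed sleepers and against fasted sleepers. Sites that differ in both contrasts, and persist under supplementation, will be the leading sleep-loss candidates. Responses reproduced by fasting will be labeled possibly metabolic.

**Limitations.** Corticosterone will be reported because handling and fasting both raise it. Handling stress remains uncontrolled, and neither weight matching nor supplementation is yet a validated control.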